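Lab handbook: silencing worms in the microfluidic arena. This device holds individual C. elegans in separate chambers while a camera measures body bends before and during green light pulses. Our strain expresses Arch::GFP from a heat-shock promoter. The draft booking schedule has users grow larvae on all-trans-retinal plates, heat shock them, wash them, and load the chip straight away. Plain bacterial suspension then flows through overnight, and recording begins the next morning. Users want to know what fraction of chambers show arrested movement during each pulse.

Keep the worms on retinal food for 24 hours after heat shock, and only then load the chip. Loading straight away cuts off retinal before there is much Arch to bind it. The free supply seems to last only about 6 hours, while Arch requires roughly 12 to become fully effective. Expect almost no arrest from the draft schedule, however long the larvae were fed beforehand.

1. Seed recovery plates with bacteria containing 500 µM all-trans-retinal. These plates matter most, because they supply the protein as it accumulates.
2. Induce late L4 animals for 30 minutes at 37°C, and hold them on those plates at 20°C in the dark. Darkness protects the light-sensitive retinal.
3. Wash and load at 24 hours. Plain suspension is now acceptable, because Arch that has bound retinal can function for at least a further day. Pilot any transfer between 3 and 24 hours before relying on it.
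4. Record promptly. The usual testing window is 12–24 hours after induction, and only a minority of worms will still respond at 72 hours.
5. Calculate 550 nm irradiance as power at the sample divided by lit area, and step through a range. Plate values are a starting guide, with half stopping near 2–5 mW/mm² and nearly all at 11–16 mW/mm².
6. Include continuously fed and never-fed animals. They show what full loading and no loading look like in this device.
7. If glowing worms keep bending, feed them retinal for 3 hours and repeat the pulses. Do likewise at 24 hours for any batch induced without it. Existing Arch can load late, so recovery identifies a cofactor shortage that GFP brightness cannot reveal.

These timings have a thin experimental basis, and depletion is inferred from movement. Confirm them with the step 6 controls, especially after changing the stage, temperature, dose or opsin.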